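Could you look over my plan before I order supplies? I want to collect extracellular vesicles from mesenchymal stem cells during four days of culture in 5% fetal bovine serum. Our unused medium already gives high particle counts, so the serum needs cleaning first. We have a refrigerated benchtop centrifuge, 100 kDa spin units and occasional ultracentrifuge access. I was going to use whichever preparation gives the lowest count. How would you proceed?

Judge the serum by whether it still supports growth as well as by its particle count. Your spin units hold back most protein, including growth factors, so cells fed the filtrate can divide slowly while looking viable. Raising it to 10% may not rescue them. Polyethylene glycol (PEG) precipitation can clear about as many particles and leave roughly four times as much protein.

1. Mix 25 mL of sterile 50% w/v PEG 6000 into 100 mL of serum, giving 10% PEG.
2. Leave it overnight at 4°C, then spin at 1,500 × g for 30 minutes.
3. Sterile-filter the supernatant and use it at 5%, which equals 4% original serum.
4. Count cells over all four days beside an untreated serum control, allowing for that dilution.
5. Process cell-free medium alongside your harvest and subtract its particle count to estimate yield.

The recipe has little independent validation, so do the growth check before committing. Up to 0.5% PEG remains in the medium, with untested effects on vesicles. Include PEG-only and cell-free controls in functional assays.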